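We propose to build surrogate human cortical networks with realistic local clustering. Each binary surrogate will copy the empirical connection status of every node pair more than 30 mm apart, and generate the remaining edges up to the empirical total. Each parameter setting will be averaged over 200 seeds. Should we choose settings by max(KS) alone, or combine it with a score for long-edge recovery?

Review: A lucky seed is unlikely to decide the outcome when you average 200. More interesting is your reliance on a global statistic, since those can hide errors in components to which they respond weakly. Ordinarily, max(KS) registers misplaced short edges more than misplaced long ones, which lets a model score well despite faulty long tracts and displaced hubs.

That failure requires long edges that are free to be wrong. Yours are copied from the data, so every candidate has perfect long-edge recovery and no false long edges. The extra score would be a constant. Your candidates differ only in short-range wiring, and max(KS) is sensitive to the clustering that you want from it. Choose by max(KS) alone.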